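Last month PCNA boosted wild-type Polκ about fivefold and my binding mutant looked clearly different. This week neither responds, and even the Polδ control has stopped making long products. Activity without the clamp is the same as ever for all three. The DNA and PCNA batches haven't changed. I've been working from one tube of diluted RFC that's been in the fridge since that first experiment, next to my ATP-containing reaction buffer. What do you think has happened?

Your diluted RFC has most likely died in the fridge. It keeps poorly when dilute, and failed clamp loading would remove stimulation from all three polymerases while leaving their basal activity intact. The ATP in the buffer is the second suspect. Damaged PCNA is a distant third, unless that tube has also been sitting thawed.

Use Polδ as the readout and run these beside a no-clamp lane:

1. Use old RFC with old buffer to reproduce the failure.
2. Use freshly thawed RFC with old buffer. Recovery here identifies the RFC.
3. Use old RFC with new buffer, including fresh ATP and DTT. Recovery here identifies the buffer.
4. Replace both, in case both have gone off.

If none works, try a fresh PCNA aliquot, then another RFC prep, and fresh RPA if you use it.

From now on, snap-freeze concentrated RFC in single-use aliquots with 10 to 20% glycerol and keep them at −80°C. Dilute on the day into cold buffer with about 0.1 mg/mL BSA, and discard the leftovers. Store neutralized ATP separately at −20°C.

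This week's result says nothing against your mutant, because it can't differ from wild type in clamp response when no clamp is loaded. Repeat that comparison once Polδ is making long products again.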